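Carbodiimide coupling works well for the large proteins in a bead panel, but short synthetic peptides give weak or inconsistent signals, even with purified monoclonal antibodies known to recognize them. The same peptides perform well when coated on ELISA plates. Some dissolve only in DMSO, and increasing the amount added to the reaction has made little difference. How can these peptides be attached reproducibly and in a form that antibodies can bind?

I would have the peptides remade with a single terminal biotin and a PEG spacer, then capture them on streptavidin or NeutrAvidin beads. Carbodiimide coupling attaches peptides through any available amine, often within the epitope, and holds them too close to the surface for antibodies to reach. Adding more peptide fixes neither problem. Put the tag at the end farthest from the epitope, or try both ends if unsure.

Couple the avidin protein by your usual method, starting at about 5 micrograms per million beads. Incubate each bead region with its peptide for 30 to 60 minutes in PBS with 0.1% BSA and 0.02% Tween 20, titrating from 0.01 to 1 micromolar. Wash, block remaining sites with free biotin, and wash again before pooling. Use a directly PE-labeled secondary, since biotin-based detection can bind the bead coating.

Precipitation is the other likely source of inconsistency. Dilute DMSO stocks just before use, keeping the final DMSO at about 5% or less, because high solvent concentrations can disturb the bead dyes. The low concentrations needed for biotin capture help here, as does the hydrophilic spacer.

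If you need covalent attachment, order a terminal cysteine with a spacer, conjugate it to maleimide-activated BSA at pH 6.5 to 7.5, and couple that conjugate like your other proteins. For peptides with essential internal cysteines, use a terminal azide and DBCO-modified beads instead. To use your existing stocks, try conjugating them to BSA first, though the epitope can still be modified.

Compare formats on two or three peptides by titrating your monoclonals, with carrier-only and irrelevant-peptide beads as controls, and make two independent batches to check reproducibility. If one stays negative, test the tagged peptide as a soluble competitor in your ELISA. Inhibition points to a bead loading or access problem. If only the untagged peptide inhibits, move the tag, and if neither does, the antibody may favor the plastic-adsorbed form.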